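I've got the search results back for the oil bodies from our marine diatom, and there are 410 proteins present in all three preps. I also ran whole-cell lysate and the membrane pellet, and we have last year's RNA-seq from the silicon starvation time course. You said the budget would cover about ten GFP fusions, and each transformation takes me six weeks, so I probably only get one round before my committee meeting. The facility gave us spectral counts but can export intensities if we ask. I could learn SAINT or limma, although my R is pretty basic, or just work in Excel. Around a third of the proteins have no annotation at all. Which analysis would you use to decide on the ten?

I'd rank by abundance in the oil body fraction in Excel, with enrichment as a second guide. In crude preps from starved algae, a real coat protein can be abundant yet unenriched, possibly because it also ends up in the controls, while scarce contaminants can give impressive ratios. Your spectral counts will do, though iBAQ intensities are a useful cross-check for small proteins.

- Keep proteins with at least two unique peptides. Divide each count by protein length, then by that sample's sum of those values, and average the three preps.
- Calculate ratios over lysate and membrane pellet separately, flagging missing control values. Absence from controls is promising only when the oil body signal is strong.
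- Shortlist the most abundant 40 or so, whatever their ratios, and drop obvious photosystem, ribosomal and histone contaminants.
- Among similarly abundant proteins, favour those enriched over both controls. Don't set a cutoff from a known marker's ratio.
- Use the RNA-seq only to break ties, because a real oil body protein needn't be induced by silicon starvation.

This ranking isn't established for diatoms, so see where known oil body proteins land. If they're strongly enriched, give enrichment more weight.

I'd spend the ten on one known oil body protein as a positive control, seven abundant, enriched candidates and two abundant but unenriched ones, ideally resembling coat proteins. Include both unannotated proteins and those with plausible lipid or trafficking roles, and expect only a minority to localize. Without an established marker, use a homologue of one from another diatom. Run the unannotated shortlist through InterPro, HHpred and a diatom targeting predictor such as ASAFind, and demote likely plastid proteins. Don't require a hydrophobic anchor, since surface proteins can lack one.

Limma on the intensities is worth an afternoon if your controls are replicated and the committee expects false discovery rates, though it tests enrichment and shouldn't choose your ten. SAINT was designed for affinity pulldowns, so I'd skip it.

With only one round, check each gene model against your RNA-seq reads before ordering primers, since a wrong start codon can waste a construct. Tag the end away from predicted targeting signals, transform all ten in parallel and keep several lines of each.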